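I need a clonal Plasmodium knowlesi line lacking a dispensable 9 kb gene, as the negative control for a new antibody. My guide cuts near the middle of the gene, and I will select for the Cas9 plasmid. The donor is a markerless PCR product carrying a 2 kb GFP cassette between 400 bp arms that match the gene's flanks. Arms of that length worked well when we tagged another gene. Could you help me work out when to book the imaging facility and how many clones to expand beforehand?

Rebuild the donor with arms of at least 800 bp before you book anything. Tagging usually puts the arms beside the cut, where 400 bp is enough, but yours lie 4.5 kb away. At that distance, expect roughly one survivor in seven to be edited with 400 bp arms, and about half with 800 bp. Your single guide should suffice.

Fuse the arms to the cassette one at a time with nested primers. The 3.6 kb product is comfortably below the practical limit of about 6 kb.

Allow two to three weeks to reach 1% parasitaemia, then count the fraction of parasites that are green, p. Earlier fluorescence includes unintegrated donor. My estimates rest on little evidence, so let your count set the workload: screen at least ln(0.05)/ln(1 − p) clones for a 95% chance of one positive. At one half that means five, and 8-12 gives spares.

Book imaging for after recovery, cloning and genotyping. Confirm both junctions and loss of the gene, since lingering wild-type parasites could make a specific antibody look nonspecific.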